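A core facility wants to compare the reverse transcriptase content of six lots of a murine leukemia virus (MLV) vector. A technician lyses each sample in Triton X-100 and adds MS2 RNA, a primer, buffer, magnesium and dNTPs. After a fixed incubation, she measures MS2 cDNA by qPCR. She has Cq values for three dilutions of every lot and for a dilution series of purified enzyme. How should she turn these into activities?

Begin with where the DNA comes from. When melittin-permeabilized MLV copies its own genome inside the core, yield depends on millimolar ribonucleotides as well as dNTPs and inositol hexakisphosphate (IP6). Here, detergent releases the enzyme, which copies added MS2 RNA. That reaction needs neither ribonucleotides nor IP6, so the ordinary standard curve applies.

With template and dNTPs in excess, the number of cDNA copies N is proportional to enzyme activity A and incubation time t:

N = kAt.

Each PCR cycle multiplies the copies by 1 + E, where E is the efficiency. Fluorescence crosses the threshold at a fixed amount T:

T = kAt(1 + E)^Cq.

Taking logarithms and collecting the constants gives:

Cq = b + m log₁₀A, where m = −1/log₁₀(1 + E).

Fit b and m to the enzyme standards. For a sample diluted D-fold, the lot's activity is then D × 10^((Cq − b)/m). Use wells within the standards' linear range, check that the corrected dilutions agree, and average them for each lot.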